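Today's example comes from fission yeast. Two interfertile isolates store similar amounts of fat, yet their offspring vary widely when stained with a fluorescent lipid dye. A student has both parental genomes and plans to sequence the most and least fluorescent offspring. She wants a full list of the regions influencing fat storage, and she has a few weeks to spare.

Her signals will arise because offspring inherit chromosome blocks, and the sorter selects on each block's net effect. Neighboring alleles that raise and lower fat can cancel, leaving no peak.

She should spend those weeks mating the offspring randomly and sporulating them, twice, in large, unselected populations. Only then should she sort. Recombination separates opposing alleles, giving more peaks as well as narrower ones. Additional sorting mostly strengthens signals already exposed.

Labs have had mixed results, so she should also map the original offspring and compare counts at the same false discovery rate.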